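When a measurement cannot see the divisions within a group, it finds too few individuals and credits each with too much.

You can see this in gene delivery. Purified vector particles adhere to one another in ordinary buffer, probably by their envelope sugars. Light scattering cannot distinguish the members, and returns a size several times that of a lone particle.

The undercount turns up in brain research too. Analysts group neurons' responses to estimate how many variables they represent. Their top-scoring answer tends to be too small, probably partly because groups for related variables blur together. That case shares the arithmetic without any adhesion.

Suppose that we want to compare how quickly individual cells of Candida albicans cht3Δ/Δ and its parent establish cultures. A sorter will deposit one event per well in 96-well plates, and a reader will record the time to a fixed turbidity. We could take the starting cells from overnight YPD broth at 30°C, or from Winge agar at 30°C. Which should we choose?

Our sorted event stands where the vector clump and the blurred group stood, and the cell is the hidden individual. A mutant without this chitinase can arrive as a chain. Four founders have a lead of two doublings over one, so the mutant would seem quicker than it is. Gating away the chains might leave us an unrepresentative minority.

Choose the agar, for a reason that no analogy could supply. The mutant clusters in YPD broth at both 30°C and 37°C, yet has no evident separation defect on Winge agar at 30°C. Grow both strains there for 24 hours, restreak for 14 hours, and harvest straight into PBS. Don't substitute liquid Winge, which is also used to induce filaments. Confirm separation under the microscope, gate singlets by area against width, and check that the strains have similar singlet fractions before sorting.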